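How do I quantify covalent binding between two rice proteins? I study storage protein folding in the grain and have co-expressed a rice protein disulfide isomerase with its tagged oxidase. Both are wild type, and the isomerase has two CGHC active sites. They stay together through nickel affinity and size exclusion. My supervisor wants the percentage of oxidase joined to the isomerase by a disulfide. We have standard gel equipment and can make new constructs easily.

Most people would block with N-ethylmaleimide (NEM), add SDS and read a nonreducing gel, but that can make a mostly linked complex look mostly unlinked. The first cysteine of a CGHC site holds the partner. The second, resolving cysteine can apparently shelter from NEM inside the folded complex, then cut the link during unfolding, even with NEM still around. Extra reagent or time need not help, so a steady value proves little.

The essential additions are a stoichiometry measurement and a resolving-cysteine mutant.

1. Run the size exclusion peak on a reducing gel with standards and determine the molar ratio. This tells you how much oxidase has a partner, whether or not the bond survives.
2. Change the second cysteine of each CGHC to alanine in separate constructs, and purify both complexes. If oxidase folding suffers, co-express another isomerase that does not co-purify.
3. Give wild type and mutants 20 mM NEM for 10 minutes at room temperature. Heat in SDS buffer at 95°C for 5 minutes, with and without excess reductant.
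4. At equal loading, calculate 1 − (nonreduced oxidase monomer ÷ reduced oxidase monomer).
5. Accept a mutant only if its linked band migrates like the wild-type one, because altering the wrong site can trap a non-native species.
6. Mutate the suspected linking cysteine of the oxidase. If it stays stable but loses its partner, association probably depends on the bond.

A ratio near 1:1, weak wild-type linkage and strong mutant linkage together point to bond loss during preparation. Give your supervisor all three numbers, with the wild-type percentage labeled as a lower bound. The mutant may stabilize a normally brief bond, so its value is not the exact native occupancy.

The evidence for this effect is narrow, and burial is inferred. Let your own mutants show whether it applies in rice, and do not borrow a correction factor.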